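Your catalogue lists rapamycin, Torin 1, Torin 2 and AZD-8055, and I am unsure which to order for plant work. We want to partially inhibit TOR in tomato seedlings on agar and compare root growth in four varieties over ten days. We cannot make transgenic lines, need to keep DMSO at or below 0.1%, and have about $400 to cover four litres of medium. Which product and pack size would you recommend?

I recommend 10 mg of AZD-8055. It inhibits root growth dose-dependently in a range of plant species, needs no transgenic background and dissolves well enough to stay comfortably within your DMSO limit.

Four litres at 1 µM uses only 1.9 mg, and even 3 µM throughout uses 5.6 mg, so 10 mg should cover a pilot and the main comparison. That amount normally costs well under $400, though please confirm the current price and shipping.

The other products are less suitable as a first purchase:

- Torin 2 is the best alternative, and a small pack is worth adding if you want to confirm varietal differences with a second inhibitor.
- Torin 1 is poorly soluble, which restricts the doses you can reach at 0.1% DMSO.
- Rapamycin can partly inhibit tomato growth, but it depends on FKBP12, so varietal differences could reflect that protein as well as TOR. Its effect on Arabidopsis roots on plates can also fade within two days, possibly through precipitation, so a ten-day total could understate sensitivity. Tomato may differ, so if you try it, mark the tips daily and compare varieties while treated roots are still growing more slowly than their controls.

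Dissolve the 10 mg of AZD-8055 in 2.15 mL of dry DMSO for a 10 mM stock and store small aliquots at −20 °C. Add it to autoclaved medium cooled to about 50 °C, matching DMSO at 0.05% in every plate, including controls.

Start with one variety at 0, 0.1, 0.3, 1 and 3 µM, extending to 5 µM if needed. Then compare all four at two doses giving roughly 30% and 60% inhibition. Transfer germinated seedlings with similar radicle lengths, mark the tips and express new growth relative to each variety's own control, so that germination speed and vigour do not distort the ranking. Aim for three independent runs.

Check your plate size before pouring, because untreated tomato roots can outgrow a 12 cm plate within a week. Plates of 24 cm suit ten days but take about 250 mL each, giving you only sixteen. If four litres is a firm limit, I would use eighty smaller plates and finish at five or six days.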